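A fly embryologist would naturally assume that the marker Eagle, together with position, identifies a particular neural stem cell. The classical list has four Eagle-positive cells per half-segment. But the thorax has a fifth, sitting just where the wanted cell lies in the abdomen.

Retina researchers similarly treat βIII-tubulin staining as a measure of nerve fibre regrowth in culture. After blood supply is interrupted, however, more support cells crawl out of the tissue, and some stain too. In both cases, a trusted label takes in strangers when the setting changes.

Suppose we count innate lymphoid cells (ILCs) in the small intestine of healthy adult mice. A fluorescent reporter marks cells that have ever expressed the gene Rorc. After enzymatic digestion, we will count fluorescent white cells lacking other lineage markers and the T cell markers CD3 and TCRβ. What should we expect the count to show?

Again a labelling rule stands in for identity, and anything else satisfying it joins the total. The likely strangers are T cells, which share the reporter and can dim both their markers. Suspect an overcount.

In colon, lung and spleen, apparent T cells can form roughly 40–80% of this population, though the small intestine's share is unknown. Stain for CD5, which these T cells retain, in a separate channel. Sort the positive and negative fractions and compare their T cell receptor transcripts with T cell and non-T-cell controls. If the positives look like T cells, exclude them before reporting ILCs.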